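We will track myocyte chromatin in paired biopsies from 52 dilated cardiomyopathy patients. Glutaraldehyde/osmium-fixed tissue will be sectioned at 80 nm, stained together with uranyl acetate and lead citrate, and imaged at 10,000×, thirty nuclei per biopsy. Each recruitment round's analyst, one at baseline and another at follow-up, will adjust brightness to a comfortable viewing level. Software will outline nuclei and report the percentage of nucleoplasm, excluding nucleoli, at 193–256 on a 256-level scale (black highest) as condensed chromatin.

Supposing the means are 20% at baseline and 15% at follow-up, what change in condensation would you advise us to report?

Let's ask what a fixed threshold needs. It suits images with a calibrated intensity scale, or objects so distinct from their background that the exact cutoff hardly matters. Electron micrographs of chromatin offer neither. Their grey levels depend on section thickness, staining, exposure and brightness settings, and chromatin shades continuously from dispersed to dense. Level 193 therefore has no fixed physical meaning.

Now we add the design. One analyst sets brightness for every baseline image and another for every follow-up image. If those adjustments reach the pixels being measured, as the workflow implies, personal preference is completely confounded with time. Staining together limits staining differences, and automatic outlining limits boundary differences, but neither corrects brightness. Pairing patients and averaging thirty nuclei just measures the bias more precisely.

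How large would it need to be? We only need 5% of the nucleoplasm's pixels to cross the cutoff. As a rough illustration, if intensities are bell-shaped with a standard deviation of 40 levels, going from 20% to 15% takes a shift of about eight levels, or 3% of the scale. Two people choosing a comfortable brightness could easily differ by more. They could create the whole decline, or conceal a larger decline or even an increase. Nucleolus exclusion is a smaller concern if the same software rule applies throughout.

We should therefore report no biological change from these figures, nor claim that condensation was stable. The five-point fall is uninterpretable as measured. We should return to the unadjusted images and apply one automated normalisation, anchored to references independent of chromatin, with one threshold rule for both rounds. If acquisition settings differed or the originals are lost, we should reimage both sets interleaved under fixed conditions. Only then can we report the paired change and its confidence interval.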